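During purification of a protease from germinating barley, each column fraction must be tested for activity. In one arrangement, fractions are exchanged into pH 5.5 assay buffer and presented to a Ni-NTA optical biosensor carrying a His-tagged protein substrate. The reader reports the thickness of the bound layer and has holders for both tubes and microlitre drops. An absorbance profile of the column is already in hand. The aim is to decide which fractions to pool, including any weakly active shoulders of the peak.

The sample holder determines whether an empty fraction looks empty. At this acidity, a 250 µL tube allows a few percent of the tagged substrate to dissociate every minute, so all fractions appear active. A 4 µL drop virtually abolishes this net loss, apparently by favouring recapture.

With shaking at 2200 rpm, take a 30-second tube baseline and load to saturation from a drop, initially at 14 µM for 60 seconds. Clear the excess in a tube for 60 seconds, accepting some decline. Next, spend 30 seconds in a fresh drop of assay buffer, where the signal should settle and hold steady. Finally, substitute 4 µL of the fraction.

Activity is −Δsignal/Δtime over the linear region, about 2 to 10 seconds, minus a blank run in a drop. Drift from the tube wash must not be subtracted. Match the loading, and dilute strong fractions until rate is proportional to the amount added.

Few conditions have been tested, so check that buffer and an inactivated fraction stay flat throughout the reading, which should last under about five minutes. If they fall, use another capture chemistry.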